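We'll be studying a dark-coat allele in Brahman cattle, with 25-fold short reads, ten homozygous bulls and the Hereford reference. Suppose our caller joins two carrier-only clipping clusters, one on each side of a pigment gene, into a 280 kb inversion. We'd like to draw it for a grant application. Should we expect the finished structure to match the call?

It may, but the call assumes that everything in your bulls has a counterpart in the reference. Where that fails, orphaned reads can be aligned to a short repeat far from their origin and cut off where it ends, creating a convincing edge in carriers only.

A few kilobases of Brahman sequence on one side of your gene could thus generate the cluster on the other. The finished structure would then be far smaller than the call, with the gene never inverted. Nobody knows how often this happens.

Leave the breakpoints undrawn for now, because clean, trait-linked clipping can occur at an intact site. Amplify across each site separately in your homozygotes and some noncarriers, leaving time for unexpectedly long products, and read the amplicons end to end. Patch the allele you find into the reference, then map the cohort again. Draw that structure when it removes both clusters. If one remains, look for a misassembly or a second variant.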